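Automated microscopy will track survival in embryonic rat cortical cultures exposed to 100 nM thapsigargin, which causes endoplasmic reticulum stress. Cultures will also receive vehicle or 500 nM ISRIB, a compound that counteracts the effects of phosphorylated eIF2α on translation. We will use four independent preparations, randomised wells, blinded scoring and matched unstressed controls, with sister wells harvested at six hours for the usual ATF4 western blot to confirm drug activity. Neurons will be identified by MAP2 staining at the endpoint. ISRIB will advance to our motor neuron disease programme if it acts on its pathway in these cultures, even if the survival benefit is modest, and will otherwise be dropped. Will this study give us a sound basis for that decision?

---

Since even a modest survival benefit is acceptable, the decision really rests on the ATF4 blot. Would ATF4 necessarily fall if ISRIB were working? ISRIB stabilises the active form of eIF2B, while phosphorylated eIF2α drives it towards the inhibited form. The protection is therefore partial and fades as phosphorylation rises. Thapsigargin at 100 nM can impose strong stress, so only some initiation capacity may return.

What would partial recovery look like? General translation rises with the supply of initiator complex, whereas ATF4 is preferentially translated while that supply is low. Suppose ISRIB lifts the supply from a tenth of normal to three tenths. Protein synthesis could increase substantially while ATF4 remains near its plateau. By six hours, increased ATF4 transcription may also help sustain the band. An unchanged blot could then accompany useful action on the pathway, and the rule would discard the drug.

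Does the lysate even represent neurons? Embryonic cortical cultures are mostly neuronal, but a glial minority with a strong stress response could contribute disproportionately. The two populations need not share the same sensitivity to ISRIB, and endpoint MAP2 staining cannot assign a western band to either. That adds to my concern.

Could the dose be too low? ISRIB acts at low nanomolar concentrations, so 500 nM leaves ample margin. Could stress weaken MAP2 staining and distort survival counts? Somewhat, but tracking cells over time helps distinguish death from fading, and survival is not the deciding measure. Randomisation, blinding and four preparations are reasonable for that part.

As written, the study carries a substantial risk of wrongly dropping ISRIB. I am confident that unchanged ATF4 would be inconclusive, though less sure that it will occur, as labs report conflicting results in neurons. Make the deciding measurement a brief puromycin incorporation assay in MAP2-positive cells in sister wells, and include one lower thapsigargin concentration in case 100 nM overwhelms the drug. Advance ISRIB if it reproducibly restores some neuronal protein synthesis, even if ATF4 stays high.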